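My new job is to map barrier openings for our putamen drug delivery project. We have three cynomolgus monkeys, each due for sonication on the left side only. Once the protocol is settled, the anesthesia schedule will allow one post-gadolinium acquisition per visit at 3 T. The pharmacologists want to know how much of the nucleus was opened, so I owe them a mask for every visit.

What must a bright voxel mean for my mask to be useful? It must mean gadolinium that has left the circulation. MPRAGE can hide weak leakage in gray matter, and FLASH, despite its flatter background, lights up vessels that would pad my volumes.

That points to T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE), which suppresses flowing blood. My settings will be a 700 ms TR, a TE near 6.4 ms and 0.5 mm isotropic resolution, with the preset T1 echo train.

I need anatomy first, then 0.2 mL/kg of a 0.5 M agent. Repeated pilot scans will tell me how long to wait after injecting. That wait and the time since sonication must then stay constant. After registration, I will collect patches all along the beam, checking them against the right side and in three planes to exclude sluggish veins and choroid plexus.

I should not promise more accurate volumes, since that gain is unquantified and experience differs between labs. During piloting, I will test it against post-contrast FLASH, swapping which runs first.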